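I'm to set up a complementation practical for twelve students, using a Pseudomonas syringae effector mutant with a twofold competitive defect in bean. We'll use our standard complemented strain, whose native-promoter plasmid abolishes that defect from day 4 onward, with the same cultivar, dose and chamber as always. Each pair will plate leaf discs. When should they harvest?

I would be judging a repaired strain at a single moment, and anything that recovers slowly can look beyond repair if scored too soon. Prion-infected brain slices from normal mice set a similar trap, seeming undamaged on a schedule adapted from faster, engineered tissue. In leaves, plasmid rescue can be invisible at day 4 and take until day 14 to look complete, so a class could wrongly reject a good construct.

But that requires rescue to trail the defect, and with this strain, under these conditions, it doesn't. Day 4 will do. The students will compete mutant and complemented strain separately against wild type at 1:1, harvest once, and divide each leaf ratio by its inoculum ratio.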